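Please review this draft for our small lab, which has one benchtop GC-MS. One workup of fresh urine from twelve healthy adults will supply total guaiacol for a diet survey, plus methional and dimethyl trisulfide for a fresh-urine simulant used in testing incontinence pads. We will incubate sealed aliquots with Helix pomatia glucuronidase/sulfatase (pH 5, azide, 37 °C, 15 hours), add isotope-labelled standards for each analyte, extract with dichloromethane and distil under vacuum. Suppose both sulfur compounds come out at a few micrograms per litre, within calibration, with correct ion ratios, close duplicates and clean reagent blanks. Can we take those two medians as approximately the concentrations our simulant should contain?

I need these medians to represent free methional and dimethyl trisulfide in urine as it is voided, since that is what the simulant imitates. Correct ion ratios support identity, the values are within calibration, and close duplicates show precision. The labelled standards should correct for extraction and distillation losses. I can therefore accept that the compounds are in the processed samples, but the standards go in after incubation and cannot account for anything that happened during it.

That incubation is there for guaiacol, which is excreted largely as conjugates. For the sulfur compounds, it means fifteen hours of warm ageing with a crude digestive preparation containing many side activities. Urine contains methionine at milligrams per litre, so converting roughly a thousandth of it by oxidation or Strecker-type chemistry would give micrograms per litre of methional, the scale of the whole result. Methionine and methional can also yield methanethiol, which feeds oxidative formation of dimethyl disulfide and trisulfide. Existing methional could equally be lost by reaction, so I cannot even treat the values as secure upper limits.

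Do the controls exclude this? Azide suppresses microbial growth but does not stop that chemistry or all the enzyme side activities. Sealing prevents evaporation while leaving oxygen in the vial. Reagent blanks lack the urinary precursors, so they could be clean even if all the analyte formed during workup, and duplicates would form it equally. I don't know the actual conversion, but very little is needed, and none of the stated checks would reveal it.

I would not adopt these medians, because there is a substantial risk that they describe incubated urine and would give the simulant the wrong odour. I would keep the hydrolysis for total guaiacol and take the sulfur values from a separate aliquot of each fresh sample, spiked with the labelled standards immediately and extracted cold without enzyme or incubation, using the same GC-MS.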